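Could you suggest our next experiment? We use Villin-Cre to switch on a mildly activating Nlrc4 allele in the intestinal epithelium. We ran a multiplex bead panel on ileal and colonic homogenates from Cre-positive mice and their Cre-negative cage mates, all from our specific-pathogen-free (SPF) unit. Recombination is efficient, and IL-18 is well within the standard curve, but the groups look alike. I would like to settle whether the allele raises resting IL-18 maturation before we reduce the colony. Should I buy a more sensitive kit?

I would put the money toward comparing your genotypes germ-free, alongside SPF animals. Your kit already detects IL-18 well. The difficulty is that commensals induce so much of it in both groups that a mild allele can go unnoticed. Sharing a cage does nothing to lower that contribution. Without microbes, expect control levels to fall close to the floor, where any continuing output from the allele is easier to see.

1. Check serum IL-18 in your current mice. A rise would strengthen the case for rederivation, which will take several months with breeding.
2. Ask a gnotobiotic facility to transfer embryos carrying your alleles into germ-free recipients. Breed Cre-positive and Cre-negative littermates with the same conditional allele dosage. Hold them in isolators until collection, using culture and 16S PCR to confirm sterility.
3. Raise the same two genotypes in your SPF unit. Match ages and sexes, and choose group sizes from your pilot variance. Keep these animals in the design, because an allele that needs microbial ligands could go quiet without them.
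4. Take serum, then flush, weigh and snap-freeze whole ileum and colon. Although your allele is epithelial, purified epithelium may give you only detectable precursor.
5. Run all four groups together on the bead panel and normalize to total protein. Verify that germ-free controls read far below SPF controls.
6. Fit genotype, housing and their interaction for each segment. The interaction is the Cre-positive excess in germ-free mice minus that excess in SPF mice. A convincingly positive estimate supports masking.
7. Blot each animal separately. Your beads may capture 24 kDa precursor too, so require more 18 kDa product before reporting increased maturation.

The support for this comes from only one homozygous line, so treat masking as a hypothesis that your four groups will test. I would not substitute antibiotics, which leave microbes behind and are unvalidated for this purpose. Showing caspase-1 dependence or disease would take further experiments.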